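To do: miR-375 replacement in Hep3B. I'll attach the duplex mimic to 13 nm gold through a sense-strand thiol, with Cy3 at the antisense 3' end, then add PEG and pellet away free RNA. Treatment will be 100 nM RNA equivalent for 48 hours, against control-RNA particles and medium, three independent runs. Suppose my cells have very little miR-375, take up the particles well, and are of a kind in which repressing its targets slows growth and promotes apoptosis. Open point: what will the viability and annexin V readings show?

The first concern is whether tethering keeps the mimic out of Argonaute. Only the sense strand is bonded to gold, so the guide is held by base pairing and its 5' end remains unmodified. Cytosolic glutathione, at millimolar levels, can also displace thiolated duplexes over hours, well within the treatment. A 3' dye is generally tolerated, so the attachment is unlikely to abolish silencing.

The second concern is whether enough guide escapes the endosomes. At roughly 50 to 100 duplexes per particle, 100 nM RNA corresponds to 1 to 2 nM gold particles. Good uptake, roughly 10,000 to 100,000 particles per cell, would bring in around a million guides or more. Even 0.1 to 1% escape then supplies thousands, a functional level against a very low background. Loading and repression during the first day leave a second day for the phenotype to develop.

Optical interference is the remaining concern. This much gold absorbs a few tenths of a unit per centimetre near 520 nm, and Cy3 can spill into the propidium iodide channel. Washing, matched control particles and far-red annexin V with DAPI keep these effects from imitating a response.

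The miR-375 particles should therefore lower viability and raise the annexin V-positive fraction at 48 hours relative to both controls, with control-RNA particles staying close to medium. The effect will probably be partial, and the viability loss may exceed the apoptotic increase because it also includes slowed proliferation. The plan can proceed as designed.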